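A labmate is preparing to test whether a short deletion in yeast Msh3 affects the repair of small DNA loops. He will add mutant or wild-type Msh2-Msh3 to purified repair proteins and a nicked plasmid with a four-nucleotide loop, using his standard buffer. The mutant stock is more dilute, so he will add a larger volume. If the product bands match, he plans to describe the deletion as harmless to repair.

Each band records what a protein achieves in one particular mixture, whose salt comes from the protein stocks as well as the buffer. His unequal volumes could give unequal KCl, and even matched tubes would test only one condition.

A difference of 40 mM can matter. Msh2-Msh6-S1036P supports full repair at 100 mM KCl, whereas at 140 mM it activates Mlh1-Pms1 poorly and its repair drops, unlike that of wild type. There is no second example, and it has yet to be shown for Msh2-Msh3 or larger loops, but he should not assume they are exempt.

I recommend that he sum the KCl from every addition and bring both proteins' reactions to 100 mM and, separately, to 140 mM. He should measure repair against a background lacking Mlh1-Pms1, and examine nicking by denaturing gel and Southern blot at both totals. If wild type suffers too, he should try a concentration between them.

A drop confined to the deletion means a salt-sensitive defect. If everything matches, he should replace "harmless" with "proficient in these assays at 100 and 140 mM total KCl."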